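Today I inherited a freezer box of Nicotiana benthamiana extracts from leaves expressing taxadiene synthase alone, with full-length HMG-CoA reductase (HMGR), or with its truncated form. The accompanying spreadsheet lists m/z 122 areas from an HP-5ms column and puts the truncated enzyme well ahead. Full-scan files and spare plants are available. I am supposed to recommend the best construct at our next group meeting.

This ranking might reflect a plant metabolite that HMGR raises, most strongly when truncated. It almost coelutes with taxadiene and shares 122, 107, 257 and 272, so these areas can climb while taxadiene stays flat. I will reopen the scans and trace its telltale ions, 218, 203, 175 and 147, along the early side of each peak. I will also infiltrate each reductase without the synthase, since any peak there cannot be my product. If the metabolite is present, I will separate it chromatographically and rank the constructs on taxadiene alone.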